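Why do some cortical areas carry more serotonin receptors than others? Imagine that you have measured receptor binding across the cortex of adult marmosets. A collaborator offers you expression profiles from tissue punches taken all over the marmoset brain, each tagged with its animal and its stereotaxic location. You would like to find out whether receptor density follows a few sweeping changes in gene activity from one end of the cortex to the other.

Think about judging the slope of a hillside from one small terrace. The cortex may be such a terrace, a stretch of similar tissue on axes that span the brain. Discard the other punches and you lose the contrasts that help show where those axes point. So accept the whole collection, and preserve differences between structures when you correct for animal.

The tool is partial least squares, which finds weighted sums of genes that covary most with location. Give it centered expression and three standardized responses: distance from the midline, front-to-back position and height. Let held-out prediction decide how many components to retain, then refit and score every punch. Don't assume that principal components would benefit equally, because they never see location.

Cortex gets singled out when you draw the maps. Interpolate its scores, average them in the areas used for binding, and enter them together in a regression for receptor density.

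For this species and target, the gain is something you must test. Bootstrap your R² against a cortex-trained model, and use spin tests and a coordinate regression to see whether smoothness alone explains the agreement.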